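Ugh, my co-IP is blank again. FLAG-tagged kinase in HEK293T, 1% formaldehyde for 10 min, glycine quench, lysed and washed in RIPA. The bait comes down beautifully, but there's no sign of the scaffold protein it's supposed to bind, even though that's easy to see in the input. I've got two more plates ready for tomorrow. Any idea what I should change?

My best bet is that formaldehyde isn't capturing this contact, and RIPA then strips off the uncrosslinked scaffold. Tomorrow I'd leave one plate unfixed, fix the other as before, and process both gently.

1. Lyse in 50 mM Tris pH 7.5, 150 mM NaCl, 0.5% NP-40, 1 mM EDTA and 10% glycerol for 30 minutes on ice. Include protease and phosphatase inhibitors, since docking often depends on phosphorylation.
2. Sonicate the fixed sample briefly before clearing, and keep the pellet, because crosslinked complexes can spin out.
3. Bind 1 to 2 mg of lysate to about 20 µL of anti-FLAG beads for 2 hours at 4°C, then wash three times quickly in lysis buffer. Use untransfected lysate or IgG beads as a negative control.
4. Heat the fixed samples in sample buffer at 95°C for 20 minutes to reverse the crosslinks. Otherwise, captured scaffold can stay near the top of the gel.
5. Blot 1 to 2% of the input and flow-through, some pellet, and at least half the eluate.

If the scaffold appears in both IPs, RIPA was the likely culprit. If it appears only without fixation, drop the formaldehyde, and if only with fixation, keep it with the gentle buffer. If you have old eluate left, give it the longer heating and blot the whole lane, as you may already have caught the scaffold.

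If both are blank, the interaction may need pathway activation or be too brief to survive washing. If you know the stimulus, apply it to both plates tomorrow. After that, I'd try 1 mM DSP in PBS for 30 minutes at room temperature, since it has a longer reach. Quench with 20 mM Tris and keep reducing agents out until elution.

Should that fail too, move the tag to the other end of the kinase or pull on the scaffold instead. TurboID is a good fallback for contacts that won't survive any IP.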